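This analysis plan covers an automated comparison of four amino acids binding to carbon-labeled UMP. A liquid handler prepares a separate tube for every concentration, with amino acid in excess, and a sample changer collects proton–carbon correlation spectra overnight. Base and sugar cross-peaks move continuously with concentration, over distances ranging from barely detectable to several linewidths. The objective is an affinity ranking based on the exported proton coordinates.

The wide range of peak displacements matters most here. Barely displaced or nearly linear traces often generate extreme dissociation constants, and resolving peaks in two dimensions does not stop the choice of proton from inverting a ranking. We will therefore neither select one peak nor average unfiltered estimates.

Each trace will first be screened with δ = δ₀ + Δδmax·L/(Kd + L), with L denoting amino acid concentration. Amino acids producing no curvature will remain unranked.

The primary result will be one jointly fitted Kd per amino acid, with offsets and amplitudes free for each proton. Figures will include bootstrap intervals and all single-proton estimates.

We will switch to proton-specific reporting when large, saturating traces conflict, as flagged by patterned residuals or intervals for log Kd differences that exclude zero. Such cases will prompt checks of tube-to-tube pH, metal content and referencing.

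An ordering will be accepted only if it withstands deletion of each proton. Key orderings will also be tested by another technique, as joint fitting is not established for amino acid–nucleotide complexes.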